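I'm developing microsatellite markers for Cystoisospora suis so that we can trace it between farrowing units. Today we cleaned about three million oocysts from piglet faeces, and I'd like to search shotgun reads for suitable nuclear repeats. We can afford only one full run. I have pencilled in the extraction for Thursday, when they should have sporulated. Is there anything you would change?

Move the extraction back about five weeks. Thursday's DNA could be overwhelmingly from pigs and bacteria, leaving few parasite repeats to find. In the related Eimeria, storage can lift nuclear coverage well over tenfold, mostly after sporulation, with no real loss to organellar reads. Foreign DNA probably decays during the wait.

Keep your oocysts shaking in 2% potassium dichromate near 21°C, avoid freezing, and wash before extracting. The evidence is sparse even for Eimeria, so test weekly aliquots by qPCR and commit your run once parasite nuclear copies per nanogram stop climbing.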